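Foxl2 present, Sox9 absent: that is the rule for counting ovarian granulosa cells in fetal mouse gonads. I read that during sex reversal a separate, supporting-like population can expand and satisfy it too, swelling the count. Staining for another protein, Pax8, should help expose them.

My other reading concerned Staphylococcus aureus. Standard typing examines just seven conserved genes, so bacteria already living in purchased mice can match the strain administered, and failed colonisation passes for success. Both tests accept a candidate they were never designed to reject. Now to my own job.

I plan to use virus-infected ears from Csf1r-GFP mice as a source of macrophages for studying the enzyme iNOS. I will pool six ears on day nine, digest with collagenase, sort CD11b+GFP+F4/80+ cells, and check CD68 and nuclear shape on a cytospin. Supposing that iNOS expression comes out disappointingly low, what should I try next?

Before adding a stimulus, I notice that I am trusting a familiar definition in a tissue full of newcomers. Anything else that fits gets collected and dilutes the cells I want.

My equivalent of the resident bacteria is a Ly6G+ population, probably not monocyte-derived, that predominates after day seven. Since iNOS is a feature of the Ly6G− monocytes, I could mistake a minority of active cells for uniformly sluggish macrophages.

The cytospin won't help. These Ly6G+ cells can be GFP+, F4/80+, CD68+ and mononuclear together, so neither that agreement nor a late harvest establishes identity. Next I would add Ly6C and Ly6G, using clone 1A8, and check CX3CR1 in separate reporter mice. Then I would sort Ly6C+Ly6G− and Ly6C+Ly6G+ singlets apart and measure iNOS in each.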